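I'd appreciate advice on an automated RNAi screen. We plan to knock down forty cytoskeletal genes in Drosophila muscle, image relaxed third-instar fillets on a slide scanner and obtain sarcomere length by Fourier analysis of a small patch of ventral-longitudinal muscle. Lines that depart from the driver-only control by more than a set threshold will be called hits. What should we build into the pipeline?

Have the pipeline record each fibre's full length, and check every hit against it. A cropped patch hides how large the animal was. Larger larvae have longer sarcomeres, with a strong likelihood that this holds among third instars, so a knockdown that merely stunts growth could cross your threshold.

Agreement between labs is incomplete, so calibrate on your own scanner. Run about 20 driver-only larvae of widely varying size, prepared with equal stretch, and fit Fourier period against fibre length in one identified muscle. Keep ages matched across the screen and exclude Tubby animals, whose sarcomeres are shorter.

For each line, multiply the fitted slope by its mean fibre-length difference from the control. If the result is securely negligible beside your threshold, score the line as planned.

For knockdowns that shift fibre length enough to matter, add it as a covariate. This isn't a validated correction, and it can suppress true hits whose sarcomere changes alter the fibre. Output both scores, advance lines that pass both ways, and mark those that pass only one way as unresolved.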